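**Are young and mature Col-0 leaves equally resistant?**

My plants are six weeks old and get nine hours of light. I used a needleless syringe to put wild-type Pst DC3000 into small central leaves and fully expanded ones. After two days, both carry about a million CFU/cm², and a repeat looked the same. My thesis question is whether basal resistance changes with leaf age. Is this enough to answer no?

**Best answer**

So far you have shown equal growth of one strain. DC3000 makes coronatine, which activates jasmonate signaling and weakens salicylic acid defenses even after entry. That is the likely reason it can erase a mature leaf's advantage entirely.

Repeat with a coronatine-deficient mutant beside its parent, treating the mutant as your main test. Use both ages from the same plants, beyond leaf ten. Young leaves should still be dividing over more than half their area, which a cyclin B1 reporter can show. Mature ones should be full-sized without senescence.

Infiltrate at OD600 0.0002 in 10 mM MgCl₂ and verify equal day-zero counts. At 48 hours, collect eight four-disc pools per age and strain, in each of three experiments.

Calculate D = young minus mature mean log₁₀ CFU/cm², with confidence intervals, and test age × strain. Positive D for the mutant and near-zero D for the parent indicates extra resistance in mature leaves.

Not every lab sees this. Cross-check for stronger PR1 induction in mature leaves 24 hours after spraying 50 µM benzothiadiazole, using water controls.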